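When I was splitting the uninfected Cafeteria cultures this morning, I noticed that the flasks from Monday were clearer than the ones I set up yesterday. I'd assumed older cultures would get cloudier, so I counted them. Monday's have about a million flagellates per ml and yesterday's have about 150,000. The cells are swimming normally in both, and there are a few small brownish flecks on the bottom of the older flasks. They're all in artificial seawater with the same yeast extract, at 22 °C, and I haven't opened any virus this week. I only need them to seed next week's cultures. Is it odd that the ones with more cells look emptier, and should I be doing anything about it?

No, that's what healthy Cafeteria cultures do. Most of the cloudiness comes from bacteria, which bloom on the yeast extract in the first day or so. The flagellates then multiply and graze them down, and even a million of these tiny cells per ml adds little turbidity. Yesterday's flasks should clear in the same way over the next few days.

The brownish flecks are most likely clumps of bacteria and debris, which are common in older cultures. With those counts and normal swimming, there's nothing to fix.

Seed next week's cultures as usual, drawing from above the sediment. Clearing means the food is running low, so it's a handy cue for when to split, and yesterday's flasks will be the fresher inoculum by then.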